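Dear colleague,

At a glance, you might credit all the clot shrinkage caused by the peptide GsMTx-4 to the force-sensitive channels it is meant to block. You would be overlooking P2X1, a platelet receptor that also builds clots and that the peptide also inhibits.

Likewise, when the nuclease inhibitor mirin brings back reversed DNA replication forks, it seems that the nuclease had been destroying them. But mirin also suppresses a competing pathway, and may cause more forks to reverse. Whenever two actions push the same way, the familiar one collects the credit.

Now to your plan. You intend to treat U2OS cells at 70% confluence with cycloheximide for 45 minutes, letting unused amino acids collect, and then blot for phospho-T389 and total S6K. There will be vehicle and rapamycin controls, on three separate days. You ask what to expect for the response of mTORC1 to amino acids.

You also have one blocker and one explanation, so any second action will be silently added to the first. Amino acid buildup corresponds to the force-sensitive channels. Your P2X1 may be NPRL2, which helps GATOR1 hold mTORC1 down and needs continual replacement. Expect a stronger band, possibly stronger than amino acids alone would give. Rapamycin will erase it under either explanation.

With translation stopped, tagged, overexpressed NPRL2 falls by half about every 15 minutes. We don't know that native protein goes so fast, or that its loss causes activation, but you couldn't call your band an amino acid response. Please remove amino acids for 50 minutes, add them back for 10 with serum and glucose unchanged, and compare with mock additions. Should you keep a cycloheximide arm, follow NPRL2 from the first five minutes.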